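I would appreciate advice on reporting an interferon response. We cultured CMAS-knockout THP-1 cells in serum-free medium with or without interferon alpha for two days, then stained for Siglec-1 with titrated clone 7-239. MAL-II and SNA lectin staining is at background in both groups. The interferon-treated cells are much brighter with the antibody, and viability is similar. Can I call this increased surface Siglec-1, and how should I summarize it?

Yes, you can report increased surface expression. Clone 7-239 becomes misleading when sialic acids on the cell hide Siglec-1 to different degrees in the samples being compared, as happens before and after neuraminidase. Your cells lack CMAS, which makes the activated sialic acid needed for sialylation, and both lectins agree that the surface lacks these sugars. Neither group has such a mask to lose.

Proceed with the ordinary analysis. Gate live single cells identically, and keep Fc blocking, antibody concentration and instrument settings constant. Subtract each group's own background from its median fluorescence, since interferon may alter nonspecific staining.

Within each independent experiment, divide the corrected interferon value by the corrected control value. Plot the pairs and give the geometric mean ratio with a confidence interval. If unstimulated cells are barely above background, report the corrected medians and the percentage of positive cells instead, because a tiny denominator makes the ratio unstable. There is no need for a neuraminidase arm or a second clone to support this conclusion.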